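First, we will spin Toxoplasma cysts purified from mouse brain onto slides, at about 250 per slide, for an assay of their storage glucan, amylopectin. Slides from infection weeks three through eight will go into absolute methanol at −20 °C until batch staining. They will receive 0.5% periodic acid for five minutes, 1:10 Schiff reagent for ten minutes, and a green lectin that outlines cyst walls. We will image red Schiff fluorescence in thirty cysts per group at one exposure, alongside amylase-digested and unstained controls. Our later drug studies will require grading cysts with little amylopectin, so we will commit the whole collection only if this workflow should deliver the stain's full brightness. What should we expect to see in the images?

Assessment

Brightness depends on amylopectin staying in place, periodate converting its diols into aldehydes, and Schiff reagent forming a fluorescent product there. Could weeks in methanol dissolve the glucan? Large glucans are practically insoluble in cold absolute alcohol, so I doubt that storage itself removes much.

But does methanol leave the cyst fully fixed? It precipitates proteins and extracts membrane lipids without crosslinking anything. The specimen then enters aqueous periodic acid, acidic Schiff reagent and several washes, with its granules held only by precipitated protein. Large crystalline granules should mostly remain, whereas small particles and loosely packed chains could escape. Dehydration may also compact what remains and slow reagent entry. Would a modest shortfall matter? With five minutes of oxidation and tenfold diluted Schiff reagent, I cannot assume either reaction finishes, so poorer retention and slower access would multiply. Cysts with little amylopectin would reach background first. Formaldehyde crosslinking should hold the surrounding structure together better, so I cannot treat the two fixations as interchangeable.

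Would the controls reveal this? Amylase digestion shows that the signal comes from glucan, and unstained slides measure autofluorescence. Both could behave perfectly while every stained cyst is too dim.

What about the wall? Its glycoproteins can react with the stain, but the lectin outline allows that rim to be excluded. Green bleed-through should be small with suitable filters and would lie on the same rim, so neither worries me much.

I expect green-outlined cysts with variable red interiors, at real risk of being dimmer than the stain allows, with weak cysts looking empty. I am moderately confident of that, though less sure of the mechanism. Hold back the collection and add a 4% paraformaldehyde fixation after methanol, washing thoroughly before oxidation. Test this first on spare slides from one preparation against methanol alone and fresh paraformaldehyde fixation, using your existing controls and one exposure, and commit only if it matches the freshly fixed signal.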